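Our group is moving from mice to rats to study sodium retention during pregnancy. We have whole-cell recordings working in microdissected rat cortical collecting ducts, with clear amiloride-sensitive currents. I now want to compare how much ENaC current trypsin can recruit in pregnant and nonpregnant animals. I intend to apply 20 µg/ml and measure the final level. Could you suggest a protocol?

A final level could mislead you. In mouse collecting ducts, trypsin responses peak and subside while the underlying current drifts upward. The mouse peak at 3–5 minutes may not transfer, so use rat pilots to fix one early reading time for both groups.

Cycle amiloride throughout each recording, starting trypsin at zero. Normalize the amiloride-sensitive current at your chosen time (+3 minutes in mice) to its value at −1 minute. Then subtract the mean normalized current of mock-treated cells at that same time, using separate controls for pregnant and nonpregnant rats.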